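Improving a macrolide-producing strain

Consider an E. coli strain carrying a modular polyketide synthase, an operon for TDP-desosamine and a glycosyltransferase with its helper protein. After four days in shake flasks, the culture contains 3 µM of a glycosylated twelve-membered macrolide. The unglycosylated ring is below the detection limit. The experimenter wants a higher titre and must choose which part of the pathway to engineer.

Complete conversion describes the fate of the rings that were made. It cannot reveal whether adding the sugar pathway reduced their number, and that reduction can exceed tenfold.

The informative control is a matched strain lacking the sugar genes. Using separate calibrations and recovery corrections, divide the producer's molar glycoside plus aglycone by the control's molar aglycone to obtain R. If the control made 60 µM, R would be 0.05, suggesting about twentyfold headroom without promising it.

A value this low puts sugar metabolism first. Delete whichever of rmlC, wecDE and vioAB the host carries, since these pathways consume TDP-4-keto-6-deoxy-D-glucose, and preserve its source, rmlA and rmlB. Titre can rise more than tenfold despite conversion already being complete, so widen the assay range. Extra sugar gene copies come next, followed by synthase tuning. Judge every change by absolute titre against its parent in biological triplicate.

The mechanism is unresolved and experience is limited mainly to desosamine. Expect less when R approaches one, the competing pathways are absent, or the sugar has another precursor.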